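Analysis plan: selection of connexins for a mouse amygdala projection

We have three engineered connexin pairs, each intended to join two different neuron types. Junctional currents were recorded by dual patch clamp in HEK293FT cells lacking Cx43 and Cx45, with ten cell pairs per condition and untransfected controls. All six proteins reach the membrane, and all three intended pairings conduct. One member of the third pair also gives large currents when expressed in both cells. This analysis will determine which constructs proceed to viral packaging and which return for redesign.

Self-coupling will be treated as grounds for redesign. That rule would be premature if the currents came only from Xenopus oocytes, where a variant can couple with itself despite showing no detectable self-coupling in mammalian cells. Our recordings already come from mammalian cells with their native coupling removed, so they can decide the matter as they stand.

For each cell pair, we will take the junctional current at the largest voltage difference. Each condition will be compared with untransfected knockout pairs by a rank-sum test, corrected for multiple comparisons. We will report the added current with its confidence interval.

A pair will advance if its partners couple with each other and both homotypic conditions remain at background, with intervals that exclude leakage large enough to affect the circuit. If the third pair's homotypic current exceeds background, as it appears to, that member will be redesigned without testing in another host.

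Advancing pairs will be checked for docking with Cx36 and Cx43 before packaging. The mouse experiment will include untreated and same-variant controls.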